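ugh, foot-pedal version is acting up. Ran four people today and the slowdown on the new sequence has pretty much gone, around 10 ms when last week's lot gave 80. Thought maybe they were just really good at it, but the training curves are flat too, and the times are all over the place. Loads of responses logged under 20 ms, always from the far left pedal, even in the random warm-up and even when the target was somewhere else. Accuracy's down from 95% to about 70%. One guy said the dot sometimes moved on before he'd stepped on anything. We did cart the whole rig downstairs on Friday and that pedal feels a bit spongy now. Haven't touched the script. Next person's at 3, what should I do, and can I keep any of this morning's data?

The far left pedal is probably sticking or its switch was damaged in the move. Responses under 20 ms aren't reactions, and false presses would explain the skipping dot, the errors and the lost effect. Before 3:

1. Watch the raw input with nobody touching the pedals, then press and release that one twenty times. If it stays on or fires repeatedly, check for debris, a displaced spring or uneven flooring.
2. Reseat its plug and wiggle the cable, watching for false presses from a damaged lead.
3. Swap its input with a good pedal's. If the fault follows the pedal, replace it and its lead. If it stays with the input, use another channel.
4. Restore the mapping and run 100 trials yourself. You want no responses under 100 ms and your usual accuracy.

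If it doesn't pass, rebook the 3 o'clock. A software filter won't make a sticking pedal trustworthy.

Exclude all four of this morning's sessions as equipment failure, but keep the files. Trimming the fast trials won't rescue them, because the skipped targets disrupted the sequence they were meant to learn. Recruit replacements, as these four have now had some exposure, and check anyone else tested since Friday.

Afterwards, add a pedal check to each session's startup, with a warning for impossibly fast responses.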